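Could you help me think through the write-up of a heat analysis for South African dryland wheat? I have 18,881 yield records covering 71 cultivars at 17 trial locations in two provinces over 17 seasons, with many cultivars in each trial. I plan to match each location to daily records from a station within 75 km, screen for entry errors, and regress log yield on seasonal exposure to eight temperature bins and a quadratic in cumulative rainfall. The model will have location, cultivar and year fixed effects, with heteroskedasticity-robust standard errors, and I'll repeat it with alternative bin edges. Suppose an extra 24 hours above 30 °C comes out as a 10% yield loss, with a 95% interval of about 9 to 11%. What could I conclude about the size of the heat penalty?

I'll follow a hot spell into the regression. It is recorded at one station, assigned to a trial, and then copied, with small differences for growing dates, onto every cultivar there. Seventeen locations over 17 seasons give at most 289 location-years, averaging at least 65 records each. So I have a few hundred weather histories at best, although the calculation treats 18,881 residuals as independent.

Whatever the model misses in a trial, such as disease, stored soil water or a storm that bypassed the station, also reaches all its cultivars together. Location and year effects don't remove shocks specific to one location in one year. Heteroskedasticity-robust errors ignore that shared component, and changing bin edges won't expose it.

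How much could that matter? A residual correlation within trials of only 0.05 would roughly double the standard error. For yield trials, I would expect something more like 0.3 to 0.6. Taking the variance inflation as about 1 plus 64 times the correlation, the errors would be roughly four to six times too small. This affects precision without itself biasing the estimate.

I would therefore report about 10% as the best estimate, but discard the 9 to 11% interval. A realistic one might be roughly 4 to 16%, so a penalty is likely but its size is loosely determined. Refit with errors clustered at least by location-year, and preferably by province-year because neighbouring sites share weather, using a wild cluster bootstrap for those 34 or fewer clusters.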